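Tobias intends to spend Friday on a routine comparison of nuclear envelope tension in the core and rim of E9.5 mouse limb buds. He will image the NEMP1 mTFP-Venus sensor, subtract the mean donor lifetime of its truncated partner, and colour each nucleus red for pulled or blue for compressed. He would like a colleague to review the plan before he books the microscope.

A truncated construct's lifetime need not equal that of the relaxed full-length sensor. It usually lies below the sensor's, but for NEMP1 in this tissue the sensor is the shorter of the two, and it drops further when contractility is inhibited. Tobias would therefore paint much of the bud blue without any evidence of compression.

The most valuable addition is a relaxation arm. He should split each construct's embryos between vehicle and 5 µM Y-27632 for 1 h in roller culture, looking for a fall in the sensor alone. A donor-only group in the same session will show where zero FRET lies.

The truncated embryos still have a job. He should compare their mean with the sensor's under matched conditions, ignoring which varies more, and confirm matching localisation and a steady value from core to rim. Passing those checks supports a regional sensor difference, though it does not turn the control into a zero.

I recommend that he colour nuclei by lifetime, drop the compression label, and report rim minus core within the sensor beside its drug response.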